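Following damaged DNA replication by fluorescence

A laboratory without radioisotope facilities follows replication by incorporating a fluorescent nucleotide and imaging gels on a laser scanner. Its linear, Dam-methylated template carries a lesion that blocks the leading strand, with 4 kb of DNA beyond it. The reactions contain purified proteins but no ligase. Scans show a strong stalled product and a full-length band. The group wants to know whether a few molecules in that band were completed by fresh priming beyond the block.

Full-length fluorescence comes from lagging-strand daughters, replication-independent labelling and any re-primed daughters. The last retain a single-stranded gap, which protects restriction sites within it. Protection immediately beside the lesion is misleading, however, because some lagging-strand daughters withstand cleavage 20 nucleotides downstream. The scanner cannot tell these apart within one band.

Since restart gaps can extend past 85 nucleotides, place unique sites for three duplex-specific enzymes at roughly 20, 50 and 85. Confirm that each enzyme cuts dye-labelled duplex. Trim the products near the origin, purify full-length DNA, and digest portions with DpnI plus the nearest one, two or three enzymes. Separate them under native and then denaturing conditions.

Adopt the narrowest window whose resistant band contains stalled and restart strands without Okazaki fragments. Both strands must vanish with undamaged DNA and when origin firing is prevented. Cleavage far downstream proves nothing about identity, as the contaminants are duplex there too.

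The spacing comes from qualitative work in one yeast system, so let your digest series decide. Shorter gaps are discarded, making the signal a minimum.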